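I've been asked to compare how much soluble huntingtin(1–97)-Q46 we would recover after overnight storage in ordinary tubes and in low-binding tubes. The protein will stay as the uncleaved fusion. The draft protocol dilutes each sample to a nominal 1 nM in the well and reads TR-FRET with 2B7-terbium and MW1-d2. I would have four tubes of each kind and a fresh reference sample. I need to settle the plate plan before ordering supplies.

Diluting to low nanomolar is the standard move, and it fails when the job is to detect Q46 aggregates by MW8/MW8 TR-FRET. That assay reads blank below roughly 40 nM monomer equivalents, so I would be planning on several hundred nanomolar to 1 µM, or on washed MSD plates if protein were short.

Here, though, I am measuring soluble mutant huntingtin with 2B7/MW1, and that assay works at 1 nM. The aggregate limit gives me no reason to change the draft.

I'll dilute all eight stored samples by the same factor, chosen to give 1 nM final if nothing has been lost. Alongside them I'll run buffer blanks and a twofold standard series of fresh fusion protein that brackets 1 nM. Every well will get our normal antibody concentrations and incubation time. I'll interpolate each acceptor-to-donor ratio on the standard curve and express recovery as a percentage of the fresh reference, treating each tube as one replicate.

The protocol stays at 1 nM, and I'll recommend the tube type on the basis of those recoveries.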